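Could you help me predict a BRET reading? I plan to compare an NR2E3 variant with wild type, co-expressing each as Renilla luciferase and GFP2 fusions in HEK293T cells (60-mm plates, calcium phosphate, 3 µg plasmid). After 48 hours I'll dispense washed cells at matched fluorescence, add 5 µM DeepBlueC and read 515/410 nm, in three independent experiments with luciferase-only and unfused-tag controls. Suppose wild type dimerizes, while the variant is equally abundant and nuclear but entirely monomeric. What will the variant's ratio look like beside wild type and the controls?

The raw 515/410 ratio won't reach zero even without transfer, because some luciferase emission falls in the green channel. Your luciferase-only sample defines that floor, which is low with DeepBlueC because donor and acceptor emissions are well separated. What matters is whether a monomer could rise appreciably above it.

The main candidate is bystander transfer. Both fusions are confined to the nucleus, whereas unfused tags spread through the cell, so at matched fluorescence the variant could be several times more concentrated locally than that control. However, transfer needs an acceptor within about 10 nm. At a rough nuclear concentration of 1–10 µM, acceptors are some 50–120 nm apart, giving random transfer of the order of 0.1–2%. Rivalling a dimer with reasonably placed tags would take around 100 µM or tight local clustering. Aggregation or binding to adjacent DNA sites could produce such clustering, but nothing you describe suggests it, and most overexpressed protein is unlikely to occupy neighbouring sites.

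Matching fluorescence per well also doesn't strictly match the acceptor-to-donor ratio within cells. That ratio affects how high wild type reads, since only donor–acceptor dimers contribute. With equal abundance and the same plasmid proportions, though, it should be similar for both proteins, and it would take a severe acceptor shortage to erase the wild-type signal.

I would therefore expect the variant to read clearly below wild type and close to the unfused-tag control, at or slightly above luciferase alone. After you subtract the luciferase-only ratio, its net BRET should be near zero, while wild type stays clearly positive. The absolute wild-type value depends on tag geometry, and a small residual in the variant would not by itself indicate dimerization.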